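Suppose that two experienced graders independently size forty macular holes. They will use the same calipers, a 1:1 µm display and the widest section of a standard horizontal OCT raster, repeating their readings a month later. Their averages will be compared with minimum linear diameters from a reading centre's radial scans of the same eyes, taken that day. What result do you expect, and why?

Model answer: All four readings come from cuts in one orientation. Repetition reduces random error, but cannot reveal a longer dimension lying across the direction sampled.

Macular holes are often oval, so both graders inherit the same shortfall. Each may repeat to about 25 µm, yet their averages should fall roughly 50 µm below the centre's. Their consistency could be mistaken for accuracy.

Minimum linear diameter is a minimum over depth but a maximum over direction, and the widest direction is off-horizontal in about three quarters of holes. Those reading just below 250 or 400 µm will therefore often move up a group. To obtain the intended quantity, the graders should use about 24 well-centred radial sections, choose the widest meridian and measure its narrowest gap parallel to the pigment epithelium.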